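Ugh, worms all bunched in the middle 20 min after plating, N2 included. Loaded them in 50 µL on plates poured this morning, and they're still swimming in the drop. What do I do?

They're trapped by surface tension, because 50 µL is too much for fresh plates to absorb. Touch a twisted Kimwipe to the edge of the drop and wick until they crawl. If the odor has been on for those 20 minutes, treat this run as practice.

For the repeat:

- Dry the plates with lids off in a hood for 30 to 60 minutes, or pour them a day or two ahead.
- Let the worms settle, then load 5 to 10 µL of the pellet.
- Wick off the excess, add the odor and start timing once they crawl.

Test a spare plate first with 5 µL of buffer, which should vanish within a few minutes.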